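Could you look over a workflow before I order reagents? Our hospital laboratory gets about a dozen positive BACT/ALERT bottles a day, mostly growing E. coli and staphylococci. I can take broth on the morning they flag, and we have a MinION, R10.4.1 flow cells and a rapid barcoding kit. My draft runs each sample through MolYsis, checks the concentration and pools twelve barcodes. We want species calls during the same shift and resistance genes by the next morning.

Drop the MolYsis step. Growth in the bottle has already made the DNA mostly bacterial. With a human fraction h of 0.3–0.4, perfect depletion multiplies useful data by 1/(1−h), only about 1.6. It can also leave impure DNA that kills the pores all twelve samples share.

1. Put 1–1.5 mL of untreated broth through the QIAamp BiOstic Bacteremia kit, which removes inhibitors. Add no spins or washes ahead of its protocol.
2. Quantify by fluorometry and read both absorbance ratios, since A260/280 alone can look fine in an unusable extract.
3. If A260/230 is below 2.2 or A260/280 is below 1.8, clean with 1.8× AMPure XP beads. Remeasure and exclude anything that still fails.
4. Use 200 ng per barcode and remove human reads in software.

Expect species within about an hour, while 25× coverage for resistance genes can take up to 20 hours. Keep phenotypic susceptibility testing.

The cutoffs are empirical, and depletion does work for some laboratories. Pilot a few bottles with negative controls, measuring h, watching pore survival and checking identifications against routine culture.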